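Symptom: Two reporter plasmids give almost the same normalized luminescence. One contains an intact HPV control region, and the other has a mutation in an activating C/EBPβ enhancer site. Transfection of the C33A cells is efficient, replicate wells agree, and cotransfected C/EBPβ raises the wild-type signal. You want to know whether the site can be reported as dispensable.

Likely cause: C33A may not support activation through this site. Mutations that cost up to three quarters of the activity in HeLa, U2OS or primary keratinocytes can be silent here, possibly because the line is deficient in the SWI/SNF ATPases BRM and BRG1. Your cotransfection does not exclude this, since excess activator may work indirectly. More replicates will not help.

Remedy: First, transfect the same plasmid preparations into HeLa and C33A in parallel, adding keratinocytes if available. Include an established activating-site mutant. A repressive-site mutant is unsuitable because repression can persist in C33A.

Next, confirm by gel shift that your mutation abolishes binding. To claim no effect in C33A, set an equivalence margin beforehand and require the 90% confidence interval to lie within it.

If binding is lost and the plasmids differ in responsive cells, report that the site's function depends on cell type, and measure its contribution there.

Caution: The evidence is narrow and other laboratories' results are mixed, so verify this diagnosis with your own stocks.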